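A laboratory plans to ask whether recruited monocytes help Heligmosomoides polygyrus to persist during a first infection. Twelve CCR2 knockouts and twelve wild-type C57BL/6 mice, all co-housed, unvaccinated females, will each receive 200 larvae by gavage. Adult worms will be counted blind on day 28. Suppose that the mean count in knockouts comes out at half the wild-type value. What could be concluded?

The measurement comes weeks after a tissue injury, in animals missing part of their response to injury. In any such design, the defect may decide who reaches the measurement as well as what is measured. If the worst affected drop out, the final mean describes a selected remnant.

Here the injury comes when larvae leave the gut wall for the lumen. Should the knockouts with the most larvae be the likeliest to die, the survivors would have low counts even if monocytes had no influence on persistence. The laboratory would report greater resistance in a strain that actually tolerates infection worse.

This is a practical risk, because unvaccinated CCR2 knockouts can die with intestinal bleeding 7–9 days after receiving 200 larvae, although vaccinated knockouts survive and clear the worms. Failed repair is one untested explanation, and the evidence is too thin to give a death rate for any particular colony.

The halved count can therefore be interpreted only beside a record of survival. Pilot the dose in a few knockouts, with humane endpoints agreed, checking weight, pallor, posture and faecal blood on days 6–10. If any are lost, compare the genotypes on days 5–6, which measures establishment only. To study persistence, pilot a lower dose for both groups. Report counts from a few survivors as potentially biased, and a wholly lost group as unavailable.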